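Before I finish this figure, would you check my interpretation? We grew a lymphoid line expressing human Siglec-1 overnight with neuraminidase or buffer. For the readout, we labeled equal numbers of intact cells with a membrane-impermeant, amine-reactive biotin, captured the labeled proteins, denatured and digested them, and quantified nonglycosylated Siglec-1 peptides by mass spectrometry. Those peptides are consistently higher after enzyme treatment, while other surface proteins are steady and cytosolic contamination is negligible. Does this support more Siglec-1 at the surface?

It does, and a standard quantitative comparison is appropriate. An apparent gain after neuraminidase is suspect when it comes from staining intact cells with an antibody such as 7-239, whose access to Siglec-1 is restricted by nearby sialic acids. You measured peptides from denatured protein, so your signal never depended on an antibody reaching that epitope.

Choose several peptides unique to Siglec-1 and confirm that their intensities fall within the linear range. Normalize each sample to the stable surface proteins, then calculate the enzyme-to-buffer ratio for each peptide. Take the median of the log ratios as the protein estimate for that pair of cultures.

Show these estimates with their mean and confidence interval, counting independent cultures as replicates. Peptides and repeat injections from one culture do not add biological replication. Include the cytosolic markers to document that labeling stayed outside the cells.

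If the interval excludes no change, state that overnight treatment increased surface Siglec-1. Whether that reflects greater delivery or slower removal would require another experiment.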